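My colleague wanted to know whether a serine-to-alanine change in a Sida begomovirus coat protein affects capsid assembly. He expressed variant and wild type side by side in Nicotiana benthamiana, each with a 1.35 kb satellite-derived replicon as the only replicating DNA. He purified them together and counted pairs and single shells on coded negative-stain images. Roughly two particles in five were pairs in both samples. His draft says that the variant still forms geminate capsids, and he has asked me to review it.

His reading is sound, and the count can stand.

Pair counts become misleading when separately expressed coat protein packages full-length DNA. Two complete isometric shells can then sit together as a double, probably held by one shared DNA molecule. A variant with a broken geminate interface can make many of these and still band normally, so only pairs with a straight junction spanning their width can be accepted.

Here the only replicon is 1.35 kb, about half a genome. That length fits within one shell, so the source of doubles is missing. An interface-defective protein would be expected to give only singles, whereas his variant makes pairs as readily as the control. He has no need to reclassify them.

He can finish the routine analysis as follows.

1. He should state the replicon length and that both proteins were expressed and purified in parallel, because the comparison rests on those facts.

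2. He should keep his blind counts, treating each pair as one geminate particle and each lone shell as one single, and list unresolved clumps separately.

3. He should calculate G/(G + I) for each sample, where G counts geminates and I counts isometric singles, and give the totals scored.

4. He should note that the control worked. Wild-type begomovirus protein can be expected to give roughly three singles for every two geminates with DNA of this size, so his many singles are no sign of trouble.

5. He should present the two fractions with their uncertainty, using independent preparations if he wants to comment on a small difference.

He can then write that the substitution is tolerated for geminate assembly with half-length DNA. The claim should stay with this begomovirus protein, since coat proteins from other genera may yield no recoverable particles with such short DNA.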